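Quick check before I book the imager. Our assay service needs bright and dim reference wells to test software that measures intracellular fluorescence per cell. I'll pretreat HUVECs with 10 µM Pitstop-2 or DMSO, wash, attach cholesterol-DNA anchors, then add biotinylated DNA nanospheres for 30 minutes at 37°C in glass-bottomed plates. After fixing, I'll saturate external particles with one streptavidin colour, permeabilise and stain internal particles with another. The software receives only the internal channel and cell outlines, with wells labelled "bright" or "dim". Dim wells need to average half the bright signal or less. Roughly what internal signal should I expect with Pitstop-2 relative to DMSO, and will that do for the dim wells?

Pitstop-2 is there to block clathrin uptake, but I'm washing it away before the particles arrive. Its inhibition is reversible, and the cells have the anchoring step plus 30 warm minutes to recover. That doesn't establish that the internal signal catches up, though. What does the channel actually count? It counts particles that both attached and entered before fixation, so a delay in entry or a loss of attachment would each dim it. Reversibility alone tells me the size of neither.

I can't get the number by thinking harder; it comes from an experimental measurement. Pretreatment at this dose tends to cut internal nanosphere signal in endothelial cells by about fivefold or more, despite the wash and the cholesterol anchors. The basis for that figure is narrow, but I only need twofold. Attachment also tends to drop, and why is unclear. Would that spoil a reference well? The software sees only internal fluorescence and outlines, with external biotin already masked, so a cell that bound fewer particles is still properly labelled dim.

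I expect roughly 10–20% of the DMSO signal, so I'll book the imager and use the Pitstop-2 wells as planned. Weaker suppression is a small risk, which a look at the raw internal averages will reveal.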